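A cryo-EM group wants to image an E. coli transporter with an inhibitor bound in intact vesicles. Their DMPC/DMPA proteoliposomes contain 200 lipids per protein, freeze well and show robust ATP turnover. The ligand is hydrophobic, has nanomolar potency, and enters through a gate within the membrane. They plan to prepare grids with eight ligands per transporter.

**Question 1. What state will most particles probably be in?**

They will probably be uninhibited. Despite supporting turnover, DMPC/DMPA can raise the required amount of such a ligand to hundreds per protein, roughly thirty times the need in POPE/POPG. Weak entry into the bilayer may explain this. Support for the estimate is sparse, and it should not be extended to detergent samples or ligands that bind from water.

**Question 2. What should be measured before booking the microscope?**

The group should measure activity in both the existing vesicles and native-like POPE/POPG (4:1), at equal lipid-to-protein ratios. Each series should span 1 to at least 300 ligands per protein, with a one-hour room-temperature preincubation and its own solvent control. Grids, including a ligand-free reference, should use the mixture that retains basal activity and is inhibited at a low dose.

**Question 3. Why not simply add more ligand?**

With R ligands and L lipids per protein, the membrane mole fraction can reach R/(R + L). Here 300 ligands gives 60%, enough to risk aggregation or damage to the vesicles being imaged.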